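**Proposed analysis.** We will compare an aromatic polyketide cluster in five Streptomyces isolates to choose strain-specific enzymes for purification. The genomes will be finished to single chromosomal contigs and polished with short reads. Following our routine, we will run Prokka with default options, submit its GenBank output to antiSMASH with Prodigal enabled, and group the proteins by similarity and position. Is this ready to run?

**Colleague's comments.** The customary objection, that clusters get split across contigs, is answered by your finished chromosomes.

My concern is that candidates are eliminated automatically before anyone weighs the evidence for them. When such a rule describes most true cases but not all, the remainder are consistently lost. People mapping heat-sensitive cell lines meet this when they keep only substitutions in essential genes, thereby discarding a gene whose complete loss matters only in the heat.

Your pipeline assumes that real protein genes don't coincide with RNA predictions. If a shared enzyme breaks that assumption in some isolates, it will look specific to the others, and you could spend months purifying it for the wrong reason. This failure occurs in Streptomyces clusters, though its frequency is unknown.

Please change the input before running. Prokka's default is to reject a coding sequence that overlaps a predicted RNA, and one poor tRNA call on the opposite strand suffices. Your Prodigal setting offers no protection, as antiSMASH applies it only to records without gene annotations. Keep that setting, but submit the five nucleotide FASTA files and add locus tags later by coordinates and strand. Before calling any enzyme strain-specific, search the other four assemblies for it with tblastn.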